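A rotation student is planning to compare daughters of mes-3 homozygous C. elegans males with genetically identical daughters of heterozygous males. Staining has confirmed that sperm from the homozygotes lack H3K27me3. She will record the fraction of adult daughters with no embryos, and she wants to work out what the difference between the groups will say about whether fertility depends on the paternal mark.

Most people would choose fog-2 females at 20 °C and calculate D = sterile fraction with unmarked sperm − sterile fraction with marked sperm. Yet every daughter develops from her mother's egg, so D is conditional on maternal background. A large D reportedly requires mes-3/+; fem-2(ts) mothers. There, D stays large even for heterozygous daughters, so zygotic rescue alone poorly explains a near-zero D elsewhere. Therefore, measure D first with those mothers, feminized at 24 °C, mating and rearing at 15 °C. Because comparative evidence is lacking, test any substitute alongside that cross.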